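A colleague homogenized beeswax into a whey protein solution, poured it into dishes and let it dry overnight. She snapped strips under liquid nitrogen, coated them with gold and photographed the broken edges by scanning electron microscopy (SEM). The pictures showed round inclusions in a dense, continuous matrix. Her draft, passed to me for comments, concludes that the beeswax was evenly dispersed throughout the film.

The conclusion is premature. Those inclusions establish only that some wax stayed inside. A coated fracture mainly shows relief, so a wax-rich band can look continuous with the protein beside it. She should recast with Sudan III added to the wax before homogenizing, then inspect cross-sections by light microscopy alongside a wax-free film. She should also survey each face by SEM for waxy deposits, since wax can collect underneath despite its buoyancy. Red bands plus inclusions would mean a partly stratified film. "Dispersed" requires color throughout the thickness and surfaces that agree.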